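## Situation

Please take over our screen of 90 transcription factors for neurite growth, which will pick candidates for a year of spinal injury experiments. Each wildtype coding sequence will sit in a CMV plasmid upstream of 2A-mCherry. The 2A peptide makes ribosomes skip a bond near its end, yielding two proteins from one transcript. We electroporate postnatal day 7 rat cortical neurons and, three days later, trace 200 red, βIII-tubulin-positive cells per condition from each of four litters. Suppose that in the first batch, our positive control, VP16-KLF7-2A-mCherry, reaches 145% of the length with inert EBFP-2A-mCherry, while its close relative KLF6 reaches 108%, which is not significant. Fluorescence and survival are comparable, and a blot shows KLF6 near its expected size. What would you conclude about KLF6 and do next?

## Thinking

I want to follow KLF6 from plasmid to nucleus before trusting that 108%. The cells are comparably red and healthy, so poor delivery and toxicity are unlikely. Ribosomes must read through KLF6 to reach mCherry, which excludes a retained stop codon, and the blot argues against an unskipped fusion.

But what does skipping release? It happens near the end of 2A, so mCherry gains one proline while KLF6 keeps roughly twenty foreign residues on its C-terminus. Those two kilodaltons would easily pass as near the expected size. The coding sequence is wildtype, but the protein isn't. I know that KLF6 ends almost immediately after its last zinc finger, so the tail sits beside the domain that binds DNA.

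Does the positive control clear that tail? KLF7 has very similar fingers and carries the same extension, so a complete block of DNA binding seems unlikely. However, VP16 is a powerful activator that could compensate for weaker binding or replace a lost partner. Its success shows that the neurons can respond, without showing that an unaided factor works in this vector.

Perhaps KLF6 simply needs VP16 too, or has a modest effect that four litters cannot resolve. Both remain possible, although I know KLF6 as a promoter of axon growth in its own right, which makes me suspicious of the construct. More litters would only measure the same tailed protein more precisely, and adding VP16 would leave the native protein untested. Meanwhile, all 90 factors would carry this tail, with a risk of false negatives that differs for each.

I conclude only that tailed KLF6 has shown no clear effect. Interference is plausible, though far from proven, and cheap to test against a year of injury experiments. The test has to be informative even if I have blamed the wrong feature of the vector. Besides leaving a tail, linkage could lower the amount of KLF6 made, and the blot gives me its size without telling me whether there is enough. Moving KLF6 behind 2A would keep its production tied to the reporter and to the skipping step, so a flat result would still be ambiguous. Removing the linkage altogether addresses these possibilities at once.

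I will therefore hold the screen and clone wildtype KLF6, ending at its own stop codon, into the CMV backbone. A separate fluorescent plasmid will mark the cells, at one part reporter to four parts KLF6 or EBFP plasmid. With the test plasmid in excess, most marked neurons should carry it, which I will verify by staining for KLF6. The present 2A construct and its control will run alongside in the same four litters, with equal total DNA.

If untagged KLF6 lengthens neurites substantially more than the linked form, I will treat the 108% as a false negative and switch all 90 factors to the two-plasmid design, repeating any negatives already collected. If both forms stay flat, I will have grounds to rank KLF6 low in these neurons.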